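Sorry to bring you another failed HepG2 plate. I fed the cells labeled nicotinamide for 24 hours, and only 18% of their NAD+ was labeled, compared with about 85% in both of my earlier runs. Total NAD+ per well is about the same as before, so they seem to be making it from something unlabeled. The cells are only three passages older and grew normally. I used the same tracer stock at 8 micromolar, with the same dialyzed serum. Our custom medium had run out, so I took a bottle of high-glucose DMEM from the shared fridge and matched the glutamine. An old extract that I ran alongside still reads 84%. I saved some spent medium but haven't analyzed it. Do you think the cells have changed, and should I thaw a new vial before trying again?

The medium is almost certainly responsible, so there is no need to thaw a new vial. Standard high-glucose DMEM contains 4 mg/L unlabeled nicotinamide, about 33 micromolar. Your 8 micromolar tracer was therefore only about 20% of the total, and 85% of that predicts 17% labeling, almost exactly what you saw.

To confirm it, run the spent medium for labeled and unlabeled nicotinamide. You should find roughly one part labeled to four parts unlabeled.

For the next plate, you have three options:

- The best is to get more custom medium or nicotinamide-free DMEM, then use 8 micromolar tracer and dialyzed serum as before. This keeps your runs comparable.

- If you can't wait, adding about 33 micromolar tracer to ordinary DMEM gives 50% precursor enrichment and should label a little over 40% of the NAD+ in 24 hours. Total nicotinamide will be much higher, so treat it as a separate condition.

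- If 18% is enough signal, keep the current recipe and divide by the measured enrichment of the medium.

That last correction may also rescue this plate, since it suggests about 90% of the pool was replaced, close to your earlier runs. When you check a bottle's formulation, look for niacinamide too, as suppliers often list it under that name.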